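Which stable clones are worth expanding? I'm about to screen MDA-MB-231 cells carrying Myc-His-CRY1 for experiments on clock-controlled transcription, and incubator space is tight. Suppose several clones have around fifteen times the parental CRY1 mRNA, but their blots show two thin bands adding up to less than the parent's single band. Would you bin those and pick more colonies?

Measure DBP mRNA before binning them, comparing several independent clones with empty-vector clones grown the same way. DBP is a direct CRY1 target, and the controls show how much it varies from cloning alone.

Your numbers would be compatible with a working line. MDA-MB-231 cells expressing tagged CRY1 can repress targets with that much mRNA and less total protein than their parent. Look for the tagged protein in the upper band. I'd first try holding on to every clone that has it, however thin, then expand those where DBP drops most reliably.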